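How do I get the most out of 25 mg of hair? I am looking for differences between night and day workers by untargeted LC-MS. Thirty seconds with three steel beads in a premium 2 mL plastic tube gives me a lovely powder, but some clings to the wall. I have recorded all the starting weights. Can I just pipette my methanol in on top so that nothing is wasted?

The peaks in your chromatogram come from everything the methanol touches, including the tube. Your beads scratch its wall while grinding the hair, and solvent then pulls contaminants from the damaged plastic, premium grades included. Those compounds add peaks and can weaken the ionization of real metabolites. You can filter out the extra peaks, but that will not bring back a suppressed signal. Lost powder, however, is easy to account for.

So pour the dry powder into a fresh, tared tube, leaving the beads and clinging residue behind. Do not scrape or rinse. Weigh what arrived, then add 1 mL of methanol and sonicate for an hour in an ice bath. Report intensity divided by that weight instead of your starting weight.

Give your blanks the same milling and a mock transfer, and drop features below three times the blank. Support for this precaution is thin, so also extract some blanks directly in milled tubes and compare feature counts and total signal. Watch your samples for polymer series, since debris may still carry over.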